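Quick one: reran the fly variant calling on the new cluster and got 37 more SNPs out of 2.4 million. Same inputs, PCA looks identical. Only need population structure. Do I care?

No. That's about 0.0015% of your SNPs, far too few to affect population structure, and your PCA agrees. Differences this small usually come from borderline calls tipping over a threshold because of different software versions, CPU arithmetic or the way jobs were split.

Pick one callset, use it for every downstream analysis, and record the tool versions and commands for your methods. There's no need to rerun anything or track down the 37.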